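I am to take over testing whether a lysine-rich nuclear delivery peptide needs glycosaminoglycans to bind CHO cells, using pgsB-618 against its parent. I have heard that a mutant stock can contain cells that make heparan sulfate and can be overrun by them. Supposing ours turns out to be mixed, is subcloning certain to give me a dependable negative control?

Rushing ahead with a mixed stock, I could call the peptide glycosaminoglycan-independent when it isn't. Subcloning is a workable fix, and clones can stay stable for months, but that is no guarantee, and it hasn't been shown to beat a verified replacement.

I'll first stain mutant and parent for heparan sulfate by flow cytometry. If ours is mixed, I'll seed 0.5–1 cell per well, confirm single colonies microscopically, stain about twenty and freeze a negative and a positive clone early. I'll trust the negative only after restaining it at the passage I assay.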